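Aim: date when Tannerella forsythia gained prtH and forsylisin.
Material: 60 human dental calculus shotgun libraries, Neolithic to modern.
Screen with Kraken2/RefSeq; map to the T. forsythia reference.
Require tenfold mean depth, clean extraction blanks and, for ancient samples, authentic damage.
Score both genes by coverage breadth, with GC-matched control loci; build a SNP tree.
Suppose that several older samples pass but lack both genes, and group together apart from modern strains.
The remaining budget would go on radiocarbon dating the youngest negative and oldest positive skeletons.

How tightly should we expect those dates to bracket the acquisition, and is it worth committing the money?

Tenfold depth should make chance loss of two whole genes unlikely, and GC-matched loci address the compositional bias of short, damaged fragments. Clean blanks and authentic damage argue against recent contamination. I am therefore fairly comfortable that the reference versions of these genes are missing from the older libraries. What I haven't established is that the older and newer reads come from the same species.

The mouth contains other Tannerella, including T. serpentiformis, and relatives can lack these virulence genes. Kraken2 can assign a poorly represented relative to its nearest database neighbour, and mapping against one reference gives its reads nowhere else to go. An abundant relative could pile enough reads onto conserved regions to reach tenfold mean depth, with perfectly authentic damage. Conserved control loci would be covered, both target genes would be empty, and the samples would group apart in the SNP tree. An ancestral T. forsythia lineage predicts much the same pattern, so the tree's separation cannot by itself settle the matter.

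Even with the species confirmed, the bracket is weak. The oldest positive shows that the genes were present by that person's death. The youngest negative shows only that one person carried a strain without them. Lineages with and without the genes could have coexisted for millennia, the negative branch might have lost them, and the two genes need not have arrived together. Radiocarbon might place each skeleton within a century or two while leaving the acquisition with no secure older limit.

I would hold the money and remap the existing reads competitively against T. forsythia and its oral relatives, comparing genome-wide breadth and transversion divergence between negatives and positives. If the negatives favour another species, or show patchy coverage and divergence far beyond known T. forsythia diversity, I would drop them as evidence and abandon the paired dating. If they are evenly covered members of the species, I would fund dating the oldest positive for each gene and report a minimum age, without promising a bracket.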